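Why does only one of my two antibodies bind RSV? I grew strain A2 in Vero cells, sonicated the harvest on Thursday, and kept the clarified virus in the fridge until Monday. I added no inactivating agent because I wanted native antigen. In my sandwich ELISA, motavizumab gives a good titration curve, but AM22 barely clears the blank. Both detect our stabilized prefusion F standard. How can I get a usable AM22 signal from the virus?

Most people would add more AM22 or concentrate the virus, but your standard shows that the antibody works, and motavizumab shows that F is present. The prefusion shape that AM22 needs has been lost. F refolds spontaneously and irreversibly, so sonicated A2 can start with little prefusion F, and three days at 4 °C leaves almost none. Fixing this batch cannot rescue it.

Harvest again at around 60 hours after infection. Scrape and clarify cold, without sonicating, then measure immediately and use the virus that day. Convert each antibody's titration to a concentration against your standard, and divide the AM22 value by the motavizumab value. Use that ratio to refine your harvest time.

If the antigen must keep, fix it fresh for 12–24 hours at room temperature. Try a formaldehyde series spanning 0.016–0.18%, with an untreated control. Too little allows refolding, and too much destroys binding by both antibodies. That range comes from one laboratory, so choose the middle of your own window. Dialyze into 550 mM sodium chloride, store at −80 °C, and verify inactivation separately.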